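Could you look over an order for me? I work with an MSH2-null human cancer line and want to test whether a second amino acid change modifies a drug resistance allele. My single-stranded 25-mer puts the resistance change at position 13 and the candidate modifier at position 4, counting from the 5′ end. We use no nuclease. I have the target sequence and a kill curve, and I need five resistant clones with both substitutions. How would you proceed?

Order position 13 as a locked nucleic acid and position 4 as ordinary DNA. Then make linkages 4–5, 5–6 and 6–7 phosphorothioate, leaving all the others phosphodiester.

Those three bonds matter most. Once the oligo anneals, its 5′ arm appears to be cut internally. Any cut between your substitutions releases the modifier while leaving resistance, so a plain oligo will probably give mostly single mutants. The customary protection at the 5′ end does not prevent this. A block nearer the centre helps only partly, probably because cutting can still occur between it and the modifier.

I am extrapolating from position 5 in one mouse reporter, so run protected and unprotected versions in parallel. Seed generously, as the extra mismatch reduces yield. For each version, multiply resistant colonies per cell by the fraction p carrying both changes, and use the better producer.

Finally, pick enough colonies for a 95% binomial chance of five double mutants. That means ten if p is 0.7 and eighteen if it is 0.45. Freeze some extras.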